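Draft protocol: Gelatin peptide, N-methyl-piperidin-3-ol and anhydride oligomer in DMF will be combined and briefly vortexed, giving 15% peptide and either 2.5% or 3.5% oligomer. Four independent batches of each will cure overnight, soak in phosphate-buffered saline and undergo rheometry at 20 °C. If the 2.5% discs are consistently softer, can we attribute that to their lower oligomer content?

Comments: Everything enters at once, so reaction overlaps with mixing. That can give misleading softness if an ingredient temporarily separates and the network forms before it returns. Concentrated K₂HPO₄ does this to gelatin peptides, probably by salting out, and so must be mixed with them until clear before oligomer is added.

Your base, however, is the organic amine, for which premixing makes no detectable difference. The only phosphate is dilute and arrives after curing, when there is no mixing left to disturb. The comparison stands as drafted.

1. Combine the three stocks, vortex briefly and fill the moulds.
2. Cure, soak and measure both sets alike.
3. If the difference exceeds the scatter between batches, attribute it to oligomer content.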